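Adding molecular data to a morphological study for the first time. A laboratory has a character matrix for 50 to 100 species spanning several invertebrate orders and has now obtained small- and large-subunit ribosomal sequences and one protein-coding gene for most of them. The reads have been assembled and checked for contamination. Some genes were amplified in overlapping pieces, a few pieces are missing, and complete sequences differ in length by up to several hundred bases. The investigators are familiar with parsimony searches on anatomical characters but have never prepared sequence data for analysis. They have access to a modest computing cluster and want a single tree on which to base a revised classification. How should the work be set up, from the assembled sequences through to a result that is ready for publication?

I'd align each gene, concatenate with morphology, and use a combined parsimony analysis in TNT, designated beforehand as the classification tree.

- Standardise names, include several outgroups, and code missing pieces as question marks.
- Align ribosomal genes with MAFFT E-INS-i, checking that partial sequences sit correctly, and the coding gene by translation. Inspect individual gene trees for misplaced species.
- Treating gaps as missing, run New Technology searches until the best length recurs about 20 times. Take the strict consensus and run 1,000 jackknife replicates.
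- Repeat without ambiguously aligned regions, and under partitioned likelihood in IQ-TREE, which handles long branches better.

POY is a slower alternative if you want alignment and tree inferred together, but it can shift bases to suit morphology and hide conflict. If you use it, load positions established by secondary structure as prealigned and optimise only the ambiguous regions, keeping different helices separate.

Name only supported groups that survive these comparisons, diagnose them morphologically, and deposit sequences, voucher details, matrices and scripts.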